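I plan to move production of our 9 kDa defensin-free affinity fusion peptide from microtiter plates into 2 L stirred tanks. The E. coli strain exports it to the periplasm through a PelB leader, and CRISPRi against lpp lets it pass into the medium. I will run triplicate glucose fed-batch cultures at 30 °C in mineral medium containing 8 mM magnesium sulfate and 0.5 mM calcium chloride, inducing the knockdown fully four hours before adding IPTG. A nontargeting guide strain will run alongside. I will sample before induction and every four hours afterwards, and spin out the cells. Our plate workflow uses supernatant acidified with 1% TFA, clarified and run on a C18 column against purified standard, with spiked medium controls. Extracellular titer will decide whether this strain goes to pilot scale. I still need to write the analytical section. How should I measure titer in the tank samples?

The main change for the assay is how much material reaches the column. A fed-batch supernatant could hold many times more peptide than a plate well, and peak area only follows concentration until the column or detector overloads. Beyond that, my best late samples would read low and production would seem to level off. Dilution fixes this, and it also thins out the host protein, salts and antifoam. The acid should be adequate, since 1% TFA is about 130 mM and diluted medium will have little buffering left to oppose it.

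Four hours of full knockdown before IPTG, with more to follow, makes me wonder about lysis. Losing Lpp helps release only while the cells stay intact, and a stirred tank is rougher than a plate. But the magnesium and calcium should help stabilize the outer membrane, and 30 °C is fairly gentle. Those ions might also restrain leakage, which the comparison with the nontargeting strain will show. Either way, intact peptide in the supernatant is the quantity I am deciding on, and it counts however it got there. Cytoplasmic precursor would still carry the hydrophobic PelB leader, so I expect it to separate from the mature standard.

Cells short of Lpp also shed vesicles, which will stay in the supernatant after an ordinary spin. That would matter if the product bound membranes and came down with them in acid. But does it need to bind them to be lost? A vesicle buds off around periplasm, so even a freely soluble peptide can be carried inside. If acid brings vesicles down unopened, clarification throws that product away, and diluting first would not release it. Success in plates is little protection, since a dense tank culture under full knockdown may shed more vesicles, and the magnesium and calcium could stabilize them too. Nor would a spike reveal the loss, because added standard stays outside the membrane. The risk is a very low reading from a strain that actually exports well.

For the analytical section, I will specify heating untreated cell-free supernatant in SDS sample buffer, which should open the vesicles, and running it on Tricine gels beside a dilution series of purified peptide. Titer will come from densitometry of the intact band within the linear range. I will assay the same early, middle and late reactor samples by acid and C18, and switch to that more precise method only if it matches the gel at every stage.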